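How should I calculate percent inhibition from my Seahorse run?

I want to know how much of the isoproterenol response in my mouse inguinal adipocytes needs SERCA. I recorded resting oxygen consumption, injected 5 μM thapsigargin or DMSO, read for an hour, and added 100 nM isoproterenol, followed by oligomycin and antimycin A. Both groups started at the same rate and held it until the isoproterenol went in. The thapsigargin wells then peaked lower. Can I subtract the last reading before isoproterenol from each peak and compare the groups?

Yes, that calculation is right for your run.

It goes wrong when thapsigargin raises resting respiration. The treated wells then have a larger number subtracted from their peak, so they look inhibited even if they reach the same rate as the controls. In that case, the response has to be measured from the readings taken before the drug. Your wells held their starting rate for the whole hour, so the two baselines are the same, and your smaller response comes from a lower peak.

You can go ahead as follows.

1. For each well, subtract the last reading before isoproterenol from the peak.
2. Average those increments within each group.
3. Calculate percent inhibition as 100 × (1 − mean thapsigargin increment / mean DMSO increment).
4. Repeat with independent cultures, and report the variation between them alongside the full traces.
5. Look at the fall after oligomycin to check that the response is ATP-linked, as work done by SERCA should be. The rate left after antimycin A shows the non-mitochondrial oxygen consumption.

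Before attributing the loss to SERCA, do the checks that any inhibitor needs. Damaged cells also peak lower, so assess viability and use FCCP in parallel wells to see whether treated cells keep their respiratory capacity. Then test whether SERCA2 knockdown and calcium chelation with 20 μM BAPTA-AM also weaken the response. Blocking lipolysis with combined ATGL and HSL inhibitors makes a useful positive control.

If the cells are healthy and the independent tests agree, you have good support for a SERCA contribution. Describe your number as the thapsigargin-sensitive share under these assay conditions, since any albumin in the medium may bind some of the drug.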